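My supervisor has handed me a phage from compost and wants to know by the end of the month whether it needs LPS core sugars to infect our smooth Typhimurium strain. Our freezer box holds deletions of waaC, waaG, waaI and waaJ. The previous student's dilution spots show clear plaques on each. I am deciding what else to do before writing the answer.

Those plaques cannot justify a no. All four hosts are rough, and without O-antigen an exposed protein could substitute for an otherwise essential sugar. I need to change the core with the coat still on. I'll remove its branch galactose by deleting waaB, check that the O-antigen ladder survives, and plate against wild type. Resistance that disappears on restoring waaB means yes, while sensitivity leaves the other sugars open. Since plaques can hide poor attachment, every host also gets an adsorption measurement, calculated as 1 − (unbound titre / cell-free titre).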